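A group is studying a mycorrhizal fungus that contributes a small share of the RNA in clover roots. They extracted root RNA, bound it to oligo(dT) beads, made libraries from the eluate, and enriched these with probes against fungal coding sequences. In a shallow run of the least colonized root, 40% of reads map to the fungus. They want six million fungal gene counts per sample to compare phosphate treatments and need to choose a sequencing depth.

Most people would divide the desired counts by the usable share of reads and sequence the existing libraries. Following a read through the process shows whether that is sound.

Of N reads, a fraction t maps to the fungus. Of these, a fraction c can be assigned to coding genes. The count is therefore C = N × t × c, which gives N = C / (t × c).

The value of c depends on what enters capture. When total RNA goes in, eukaryotic rRNA can persist as multimapping reads and hold c near 0.2-0.3, lowest for rare targets, even where a bacterium reaches 0.9. That would be a reason to rebuild with poly(A) selection.

Here the oligo(dT) beads have already performed that selection, so the ordinary plan stands. Taking 0.45 from the usual 0.45-0.55 range, because the fungus is scarce, gives N = 6 million / (0.40 × 0.45), or about 33 million reads before allowing for duplicates.

Since experience varies across laboratories, confirm c in the shallow run, with multimappers included in the denominator, and proceed.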